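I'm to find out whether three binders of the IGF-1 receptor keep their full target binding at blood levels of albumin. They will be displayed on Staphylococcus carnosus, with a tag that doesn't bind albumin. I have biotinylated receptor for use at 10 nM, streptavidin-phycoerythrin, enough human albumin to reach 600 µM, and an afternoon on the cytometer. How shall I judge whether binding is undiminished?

That works out at about 40 grams of albumin per litre, around a trace of receptor. When one component so dominates a mixture, its faintest effects can move the readout. I remember that ordinary buffer salt makes certain floppy proteins spread out before they reach a mass spectrometer, simply by muffling their internal electrical attractions.

So I can't assume that undiminished means constant. In this kind of staining, high albumin can actually make binders brighter, perhaps by crowding or by keeping target off the plastic. That rests on a single target, so for mine it's a suspicion. If it holds, I could pass a clone that has lost some binding.

Non-binders wouldn't reveal it, because they remain at background. I need an unrelated binder of the same receptor, with no albumin affinity, to trace what no competition looks like. I'll run it beside the candidates and negatives at 0, 20, 150, 300 and 600 µM, read its curve first, and flag any candidate whose fold change falls short of it.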